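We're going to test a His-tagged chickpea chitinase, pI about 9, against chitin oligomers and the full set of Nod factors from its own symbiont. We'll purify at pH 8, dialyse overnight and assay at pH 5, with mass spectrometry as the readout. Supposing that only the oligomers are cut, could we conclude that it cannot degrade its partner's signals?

A reviewer's first objection would be that you picked a resistant Nod factor, but using the full set answers that.

The harder problem is inferring inability from a single operating point. Activities can peak in different places, and one measured far from its peak may vanish. Even two diluents for platelet testing apparently swap rank, for reasons unknown, depending on how long the blood has rested.

Your procedure might likewise suit oligomer cleavage and suppress Nod factor cleavage, so you would dismiss a real candidate. That happens with one basic class V chitinase, although the step responsible is uncertain and chickpea may differ. You could claim only that cleavage was undetected under those conditions, however good the chitin result.

Before going further, make a cold extract at pH 7.5. As soon as the protein elutes, add an equal volume of glycerol and neutralise. Don't dialyse, but dilute it strongly, while fresh, to 0.25 µg/mL in pH 7.0 phosphate with 60 µM Nod factor. After 12 hours at 37 °C, hidden activity should show as acylated fragments absent from an empty-vector control.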